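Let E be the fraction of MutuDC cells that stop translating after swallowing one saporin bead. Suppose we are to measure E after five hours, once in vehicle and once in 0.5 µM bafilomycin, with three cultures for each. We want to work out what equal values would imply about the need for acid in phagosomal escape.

Write E = f(d), where d is the drop below neutral pH. Equal values give f(large) = f(remaining), but independence concerns f(0). In MutuDCs, bafilomycin can leave d above zero with escape continuing. Labs' results conflict, so measure d yourself, using pHrodo against clamped neutral and pH 6.5 standards.

To approach zero, also test ammonium chloride, which can abolish measured escape. It yields k × f(0) at best, where k represents possible side effects, so a block cannot identify which factor fell. Hence claim independence only when E persists with d verifiably zero, within your resolution.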